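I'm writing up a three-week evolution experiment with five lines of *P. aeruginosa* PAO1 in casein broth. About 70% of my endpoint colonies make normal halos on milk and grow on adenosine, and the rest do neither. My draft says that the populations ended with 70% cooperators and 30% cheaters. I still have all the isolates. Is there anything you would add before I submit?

Test that 70% again. Mutants in rpoS pass both your assays while freeloading on PaAP, a secreted aminopeptidase needed for casein growth. They can approach one cell in four.

Replicate your isolates onto ammonium-free M9 agar with 0.5% sodium pyruvate, supplying nitrogen only as 0.5% N-acetyl-L-glutamate. Compare them with wild-type and rpoS controls after 24 hours at 37°C, and provisionally add halo formers showing little or no growth to your cheaters. The screen rests on one laboratory's work, so confirm some passes and failures. True cheaters grow poorly alone on casein but outgrow a cooperator when mixed at 1:99.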